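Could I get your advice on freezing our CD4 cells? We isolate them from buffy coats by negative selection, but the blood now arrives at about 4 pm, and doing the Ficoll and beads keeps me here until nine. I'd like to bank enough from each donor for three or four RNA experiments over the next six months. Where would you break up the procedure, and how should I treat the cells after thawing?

I'd stop after the Ficoll, freeze PBMCs, and do the negative selection after thawing. That should get you out around 6:30, and T cells freeze well.

- Freeze 50 million PBMCs per 1 ml vial in cold 90% FBS with 10% DMSO. Allow two vials per experiment, expecting roughly 5 to 10 million CD4 cells from each.
- Put them straight into a controlled-rate container at −80°C, then into liquid nitrogen within a few days.
- Thaw quickly at 37°C, dilute gradually into 10 ml of warm medium, and spin at 300 g for 10 minutes.
- Treat with DNase I (100 µg/ml, 15 minutes) and strain before adding beads, because clumps spoil the selection.
- Rest the CD4 cells overnight at 2 million per ml in complete RPMI without IL-2, and look for viability above 85% before starting.

If you'd prefer vials of purified cells, hold the buffy coat overnight at room temperature, do everything next morning, and freeze at 10 million per ml. The delay increases granulocyte contamination and shifts some transcripts, so it suits strong stimulation experiments better than baseline profiling.

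Whichever you choose, treat every donor alike and avoid comparing fresh with frozen. A small extra vial lets you check each donor's recovery before committing to an experiment.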